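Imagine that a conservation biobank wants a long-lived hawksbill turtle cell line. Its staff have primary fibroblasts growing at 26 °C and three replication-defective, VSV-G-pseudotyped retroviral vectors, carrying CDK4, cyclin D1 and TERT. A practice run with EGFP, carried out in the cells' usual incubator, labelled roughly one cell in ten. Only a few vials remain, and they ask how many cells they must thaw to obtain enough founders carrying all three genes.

Start with the arithmetic. If the vectors act independently, each reaching a fraction p, then p³ of the cells get all three. One in ten becomes one in a thousand.

But why accept that p? They infected at the temperature the turtle cells prefer, and these mammalian vectors work poorly there. Growth and infection can have different temperatures. At biosafety level 2, add vector and polybrene at about 40% confluence, hold the cells at 37 °C for 12–20 hours, then change the medium and return them to 26 °C. Sea turtle fibroblasts can stand that short visit, which is no reason to house them there.

If p rises to about a third, one cell in 27 gets the full set, so they need nearly forty times fewer cells. That efficiency rests on little evidence. They should first repeat the EGFP run at 26, 30 and 37 °C, with vector-free controls, and confirm that division resumes. Then they divide the founders wanted by the new p³, and later verify all three products and the karyotype.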